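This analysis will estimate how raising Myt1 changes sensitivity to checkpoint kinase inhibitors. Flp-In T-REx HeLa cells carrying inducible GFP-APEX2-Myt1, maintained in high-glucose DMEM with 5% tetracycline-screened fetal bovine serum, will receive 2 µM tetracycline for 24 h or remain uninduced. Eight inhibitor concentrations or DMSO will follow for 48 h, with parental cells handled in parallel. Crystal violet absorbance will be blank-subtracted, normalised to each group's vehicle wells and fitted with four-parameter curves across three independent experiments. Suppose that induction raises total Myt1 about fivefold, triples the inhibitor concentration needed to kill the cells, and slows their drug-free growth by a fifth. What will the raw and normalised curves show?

Crystal violet measures attached biomass, so raw absorbance reflects both growth and survival. Dividing by each group's vehicle wells removes the difference in drug-free yield and leaves the relative drug response.

Promoter leak could put some tagged Myt1 in uninduced cells, but the fivefold rise and threefold tolerance are already relative to those cells. Any leak should be small in screened serum, would tend to narrow the contrast, and would show against the parental curve if it affected sensitivity. It does not alter this prediction.

The raw induced curve will start lower. Assuming roughly one doubling a day, a growth rate reduced by a fifth for two to three days gives about 65–75% of the uninduced vehicle signal. The curves should cross at intermediate concentrations, where uninduced cells die and induced cells survive, then converge towards background if the top doses kill both.

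After normalisation, both will start at 100%, with the induced curve shifted right and its IC50 about threefold higher. We will report that ratio across the three experiments, with the growth reduction stated separately.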